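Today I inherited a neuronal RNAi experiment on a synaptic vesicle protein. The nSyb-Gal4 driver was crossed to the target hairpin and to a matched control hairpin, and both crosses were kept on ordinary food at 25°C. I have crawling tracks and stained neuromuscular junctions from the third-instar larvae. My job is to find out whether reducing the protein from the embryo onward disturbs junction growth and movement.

Does rearing at 25°C matter here? It would if I were relying on trimethoprim-stabilized Gal80-DD to postpone RNAi until adulthood. Repression is incomplete at that temperature, so I would need both the drug and 18°C rearing to keep early damage from passing for adult degeneration.

But these crosses contain no repressor, and my question concerns knockdown from the embryo onward. Early RNAi is the intended treatment. I will keep the conditions, score the tracks and junctions blind against the control hairpin, and report any difference as an effect of knockdown during development.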